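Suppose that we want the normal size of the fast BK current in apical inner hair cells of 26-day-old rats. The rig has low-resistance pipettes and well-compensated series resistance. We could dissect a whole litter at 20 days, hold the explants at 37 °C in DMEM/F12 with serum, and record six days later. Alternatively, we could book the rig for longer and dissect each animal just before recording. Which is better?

Voltage error is the usual worry with large currents, but the pipettes and compensation already address it. The more important difference is that one schedule counts days in a dish as days in the animal. Cells that need a steady signal to stay mature can slip backwards once it stops, whatever their nominal age.

For inner hair cells, that signal is the resting transducer current, which millimolar calcium largely shuts off. DMEM/F12 contains about 1.1 mM. The first schedule therefore risks reporting far too little BK current as normal for the rat.

Post-hearing gerbil cells remain recordable for at least eight days in ordinary medium, yet lose fast BK by about day 5 and regain the immature inward rectifier, roughly 100 pA by day 8. For rats this is a suspicion, and even survival needs checking. Choose fresh dissection. If culture becomes unavoidable, try about 40 µM free calcium, which helps preserve BK in gerbils, using roughly 2.2 mM HEDTA adjusted for the medium. Then compare fresh cells with both low-calcium and ordinary cultures, measuring near −25 mV within the first millisecond of the step.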